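A dark spot on an S9.6 antibody blot is supposed to mean DNA:RNA hybrids. The antibody also binds double-stranded RNA, however, which can accumulate in the very bacterial mutants expected to contain more hybrids.

Sludge tests likewise score all dissolved carbon lost as polymer biodegraded, although some can leave unconsumed, probably as fragments stuck to sludge or glass. An early adsorption check misses this later loss. Both readouts include a second contributor that a plain blank cannot reproduce.

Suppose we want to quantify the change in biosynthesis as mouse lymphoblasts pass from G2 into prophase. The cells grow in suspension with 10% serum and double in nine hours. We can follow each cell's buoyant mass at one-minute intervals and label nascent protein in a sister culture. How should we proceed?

The mass slope corresponds to the spot or the vanished carbon. Its second contributor is mitotic swelling, possibly through ion uptake, which a G2 baseline lacks. These cells gain about 2% in 15 minutes, so another 0.3% would exaggerate synthesis by about 15%.

Swelling can steepen the slope even while protein labelling increases. Therefore repeat the weighing in EIPA, starting at 10 µM and confirming that it blocks swelling but spares G2 growth. Unlike digesting extracted RNA, this treats a living cell, so also confirm that translation is unchanged. Only then use the inhibited slope over the first 15 minutes of mitosis as the proxy for net biosynthesis.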